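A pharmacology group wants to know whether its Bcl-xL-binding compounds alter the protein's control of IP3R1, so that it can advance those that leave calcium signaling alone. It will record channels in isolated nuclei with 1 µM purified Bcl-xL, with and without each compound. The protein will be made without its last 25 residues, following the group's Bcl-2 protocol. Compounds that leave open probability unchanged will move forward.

Question 1. What would unchanged open probability tell the group?

It would say nothing about relief of inhibition. Those residues form the membrane anchor, and without them 1 µM Bcl-xL does not detectably inhibit IP3R1, although full-length protein does. A compound that abolishes the inhibition could pass.

Question 2. Could good folding, or success with Bcl-2, justify the design?

Neither could. Anchorless Bcl-xL is folded and stable despite failing here, while purified anchorless Bcl-2 inhibits. Higher doses must be tested before the truncation is called inactive, but they aren't known to work on the channel, so the screen cannot depend on them.

Question 3. What should precede compound selection?

The group should make residues 1–233 and exclude tail clipping by intact mass or isoelectric focusing. It should confirm that 8–500 nM protein suppresses liposome dye release driven by 100 nM Bax and 20 nM Bim, relative to release without Bcl-xL. It should then compare both constructs with vehicle at submaximal IP3, and screen with full-length protein once that baseline inhibition is confirmed.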